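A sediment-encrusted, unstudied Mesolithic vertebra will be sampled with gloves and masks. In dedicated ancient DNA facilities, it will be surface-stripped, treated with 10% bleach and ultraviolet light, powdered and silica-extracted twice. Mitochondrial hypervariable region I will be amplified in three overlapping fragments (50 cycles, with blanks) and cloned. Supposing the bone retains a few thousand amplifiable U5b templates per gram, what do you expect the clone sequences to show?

The clones should mostly carry U5b sequence, since a few thousand templates per gram gives roughly tens to hundreds per reaction with typical extraction volumes. Could modern handlers' DNA take over during 50 cycles? It would need to rival those numbers, yet this bone is unstudied, sampled with protection, stripped and bleached, leaving little opportunity. Blanks and the second extraction would expose laboratory contamination, and an occasional modern clone would not alter the consensus.

The straightforward expectation holds. Both extracts should give the same U5b haplotype, typically including 16270T, consistent across the overlapping fragments, with scattered C-to-T and G-to-A changes in individual clones from cytosine deamination.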